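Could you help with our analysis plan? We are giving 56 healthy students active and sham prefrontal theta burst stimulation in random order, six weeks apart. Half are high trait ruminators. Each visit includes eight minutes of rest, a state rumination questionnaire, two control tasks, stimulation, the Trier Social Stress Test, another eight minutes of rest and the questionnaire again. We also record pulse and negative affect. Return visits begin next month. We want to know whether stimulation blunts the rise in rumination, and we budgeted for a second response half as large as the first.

Your only pre-stress rating comes before the control tasks and stimulation, so you cannot tell where rumination stands when the stressor starts. That matters especially on the return visit. Expect only a few percent of students to rise reliably above that early rating, with anything from none to about one in eight plausible. Around a third of your high ruminators may land reliably below it. They could have drifted down beforehand and still responded to the speech.

First, add the questionnaire immediately before the stressor. Retain the resting rating, because it matches the conditions of your final one. Completed sessions will have only the early baseline, which you should report.

Second, register a comparison of active and sham groups at visit one, and work out its power. Halving the second response is too hopeful, so rerun your simulations with zero and negative mean changes too. Next time, use parallel groups and one exposure.

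Third, verify rumination itself, since pulse and negative affect can climb without it. For each available baseline, divide each student's post-minus-pre difference by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is questionnaire reliability. Hold this divisor fixed across visits. Tabulate increases above 1.96, decreases below −1.96 and unchanged cases by visit and trait group. Chance gives about 2.5% per tail.

Fourth, see whether students start higher on returning, which would suggest that anticipation contributes to decreases.

Finally, graph raw scores for each visit and model treatment order. Opposite active-minus-sham differences in the two orders suggest a visit effect. Treat visit two as uninformative about prevention if both baselines show chance-level increases and no mean rise.

The rough proportions come from a single laboratory, and the pre-stress drop has not been confirmed separately for return visits, so look for it in your own ratings.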